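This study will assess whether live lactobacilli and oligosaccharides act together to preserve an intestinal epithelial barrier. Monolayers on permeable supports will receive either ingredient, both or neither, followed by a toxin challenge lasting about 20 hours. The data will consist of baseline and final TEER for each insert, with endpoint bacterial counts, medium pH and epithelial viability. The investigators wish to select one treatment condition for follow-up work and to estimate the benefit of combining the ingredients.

**Dose range.** Inoculum will be the primary design variable. We will test 10³ through 10⁸ cfu/mL in tenfold increments, with and without oligosaccharides, under challenge. The anticipated optimum is near 10⁵. A single conventional dose could give a false negative, because joint protection can be lost above 10⁷, possibly in part because heavy inocula reach full density without the sugars.

**Run requirements.** Each toxin batch will be calibrated to leave about 20% of baseline TEER. Oligosaccharides alone must give under 10% protection. Bacteria will be washed to remove MRS broth, which is itself protective, and 20% MRS will serve separately as the reference. Treatments will contact the monolayer directly, beginning two hours before toxin.

**Outcome.** For each insert, R equals final TEER divided by baseline TEER. Percent protection equals 100 × (R_test − R_toxin)/(R_reference − R_toxin), using challenged wells from the same run.

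**Selection.** At each inoculum, we will subtract bacteria-only and oligosaccharide-only protection from combined protection. The inoculum with the greatest excess will be selected. A maximum at either boundary will trigger an extended series. The reported benefit will come from independent confirmation runs.

**Criteria that will not be used.** Stable toxin-free TEER will not qualify a dose, since excessive inocula may cause harm only during challenge. Acidification will not disqualify one, since protective cultures can fall to about pH 5. No extra buffer will be added, as it might impair protection. The bacteria-only optimum will not guide selection, because it can lie far above that of the combination.

**Supporting checks.** Counts, pH and viability will be reported at every dose. Controls will comprise medium pH-matched with lactic acid, killed bacteria plus oligosaccharides, and live bacteria plus lactose.

**Limits.** Support for the anticipated optimum is slender, and not every pairing protects. Any change of strain, cell line, duration or challenge will require a new titration.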